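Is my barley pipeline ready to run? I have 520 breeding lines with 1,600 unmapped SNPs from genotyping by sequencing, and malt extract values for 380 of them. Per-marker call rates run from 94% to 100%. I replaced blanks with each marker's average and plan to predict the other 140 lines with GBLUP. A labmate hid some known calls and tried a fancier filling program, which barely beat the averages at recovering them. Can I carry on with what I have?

Yes, carry on with marker means.

The time to worry is when a large share of calls is absent, say half or more. Mean filling then drags lines substantially toward the population average, and a multivariate imputer such as random forest can improve trait prediction even while recovering hidden calls badly. In that setting, your labmate's check would be a poor reason to settle for averages.

Your worst marker, however, is only 6% missing. Relationships among your lines are determined almost entirely by observed genotypes, leaving an imputer very little to restore. Means are generally adequate up to about 20% missing per marker. It is your call rate that justifies them, whatever the recovery score was.

Code genotypes as 0, 1 and 2, calculate each marker's mean over all 520 lines, and insert it unrounded. Build the genomic relationship matrix and fit GBLUP to the 380 malt extract records. Estimate predictive ability by repeated cross-validation, checking within families or row types if you have several. Then refit with all the records and rank your 140 candidates.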